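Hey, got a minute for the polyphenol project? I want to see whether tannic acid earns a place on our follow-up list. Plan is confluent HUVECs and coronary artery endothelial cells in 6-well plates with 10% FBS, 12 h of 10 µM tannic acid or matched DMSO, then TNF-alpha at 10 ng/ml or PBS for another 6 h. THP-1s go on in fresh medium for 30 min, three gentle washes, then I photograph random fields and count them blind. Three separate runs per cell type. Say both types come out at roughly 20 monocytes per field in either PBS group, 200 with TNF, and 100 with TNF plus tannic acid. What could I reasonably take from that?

I'd put it on the list. If the runs agree, you can say that pretreatment with 10 µM tannic acid reduces TNF-induced monocyte adhesion in both endothelial cell types without changing basal adhesion. Total adhesion is halved, and the part due to TNF falls from 180 to 80 cells per field, which is about 55% inhibition.

I did wonder whether you could be counting fewer monocytes because tannic acid had damaged the endothelium, but that is a poor fit here. The dose is about 17 µg/ml, and tannic acid binds proteins avidly. With roughly 3 to 4 mg/ml of serum protein in the medium, the free concentration will be well below nominal, so 18 hours is a mild exposure for confluent cells. To halve the count through cell loss, you would need to lose something like half the monolayer, and stripping or rounding on that scale would be obvious in the very fields you're photographing. Milder injury often makes endothelium stickier, which would work against your result. The two PBS groups both sitting at 20 also fits with an undisturbed monolayer.

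The rest of the design supports the simple reading. TNF gives you a tenfold window, the DMSO is matched, all wells get the same washes, and the counting is blind. Because the THP-1s go on in fresh medium, they see little tannic acid, which points to an effect on the endothelial side. Getting the same result in venous and arterial cells makes it unlikely to be a quirk of one culture.

Summarise it with each run as one replicate, so n = 3 per cell type. When it comes up for follow-up, the natural next question is whether it blunts the induction of VCAM-1, ICAM-1 or E-selectin.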